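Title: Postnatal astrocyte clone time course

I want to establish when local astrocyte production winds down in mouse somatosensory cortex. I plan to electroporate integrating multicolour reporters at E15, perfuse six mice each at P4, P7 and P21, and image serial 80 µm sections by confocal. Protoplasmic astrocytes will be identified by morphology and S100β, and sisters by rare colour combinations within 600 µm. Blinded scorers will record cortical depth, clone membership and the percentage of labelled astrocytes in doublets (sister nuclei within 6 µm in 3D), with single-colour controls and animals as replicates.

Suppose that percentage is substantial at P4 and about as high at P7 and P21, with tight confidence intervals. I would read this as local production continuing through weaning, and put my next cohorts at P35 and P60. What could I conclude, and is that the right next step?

Your reading depends on how long two sisters stay together after division. If they always separate within a few days, doublets indicate recent births. If some remain side by side, doublets record divisions that could have happened at any earlier time. Mature astrocytes can have closely apposed cell bodies while extending their processes into separate territories, and nothing in this design measures how long such pairs last.

A flat percentage therefore fits two different histories. New pairs might keep forming as older ones separate, or production might stop in the first week or so and leave stable pairs behind. Tight confidence intervals cannot distinguish these. Cortical growth does not rescue the inference, because tissue can expand around an attached pair without pulling it apart. Indeed, a level that barely changes from P4, when proliferation should be brisk, to P21 would make me suspect persistence.

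Other risks seem smaller. Unrelated cells could share a colour within 600 µm, but rare combinations make chance matches within 6 µm unlikely. Sectioning will split a few pairs, but should do so similarly at each age. Integrating reporters avoid dilution through division. Your clone sizes could provide supporting evidence, although growth between P7 and P21 would not tell you whether it happened at P8 or P20.

You could conclude that closely apposed sisters are about equally common at all three ages, but I am confident this would not establish production through weaning. Cohorts at P35 and P60 risk returning the same ambiguous plateau. I would make one change and use those animals for EdU labelling within the present window, giving short pulses at P4, P7, P14 and P21, perfusing a few hours later, and scoring the EdU-positive fraction of reporter-labelled astrocytes. The early ages provide a positive control. If labelling has collapsed by P21 while doublets remain common, the pairs are probably old, and later ages become worthwhile only if appreciable labelling persists.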